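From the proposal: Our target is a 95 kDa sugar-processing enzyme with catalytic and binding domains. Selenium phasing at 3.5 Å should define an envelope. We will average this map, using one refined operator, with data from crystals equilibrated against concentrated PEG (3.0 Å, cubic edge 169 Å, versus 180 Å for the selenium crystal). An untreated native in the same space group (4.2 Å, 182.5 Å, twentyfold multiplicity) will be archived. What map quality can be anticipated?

Reviewer's comment. I would be prepared for a map that cannot be interpreted. The partner has been chosen for its detail and independence, without evidence that it still represents the same object. Independent measurements correct each other's errors only while the underlying signal agrees. Once the shape differs, real features are suppressed as though they were noise.

The PEG treatment shortens the edge by about 6%, enough to make rearrangement of the two domains a serious possibility. An envelope gives little basis for modelling their movements separately, and refining one operator cannot absorb them. The applicants could end up judging a solvable structure unsolvable. Experience here is limited, and domain motion remains the likely cause of such failures, not a demonstrated one.

I recommend making the archived native the first partner. Its edge differs by just 1.4%, and its quality should be judged by I/σ and Rpim, since high multiplicity inflates Rmerge. Average under a mask built around tentative helices, starting close to the identity operator. A realistic goal is a recognisable fold, without side chains. The PEG data belong in the following stage: cut out the two domains' improved densities, locate each by molecular replacement, and phase from the combined solutions. Full building should wait until both domains are readable, with confirmation by Rfree.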